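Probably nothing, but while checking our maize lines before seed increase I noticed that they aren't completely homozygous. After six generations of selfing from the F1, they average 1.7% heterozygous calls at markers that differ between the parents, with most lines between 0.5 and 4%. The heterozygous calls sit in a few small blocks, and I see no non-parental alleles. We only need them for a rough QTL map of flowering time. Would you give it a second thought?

Your lines are fine, and I'd go ahead with the seed increase. Heterozygosity halves with each selfing, so after six generations from the F1 you expect 1/64, or about 1.6%, at markers that differ between the parents. Your 1.7% is almost exactly that. A spread of 0.5 to 4% is also normal, because each line keeps only a few unfixed segments, whose number and length vary by chance. Small blocks with no non-parental alleles are just what clean selfing produces.

For the map, treat them as ordinary recombinant inbred lines and set the heterozygous calls to missing. In R/qtl, convert2riself does this for you. You'll lose very little information, and another generation of selfing wouldn't be worth the season.

For the increase, self or sib-mate around ten plants per line and bulk similar amounts of seed from each ear, so that the stock stays representative of what you genotyped. Keep some of the original seed, too. If a flowering time QTL lands in a block that is still segregating in one line, you can pick out the two homozygous types from its progeny and have a nearly isogenic pair for confirming the effect.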